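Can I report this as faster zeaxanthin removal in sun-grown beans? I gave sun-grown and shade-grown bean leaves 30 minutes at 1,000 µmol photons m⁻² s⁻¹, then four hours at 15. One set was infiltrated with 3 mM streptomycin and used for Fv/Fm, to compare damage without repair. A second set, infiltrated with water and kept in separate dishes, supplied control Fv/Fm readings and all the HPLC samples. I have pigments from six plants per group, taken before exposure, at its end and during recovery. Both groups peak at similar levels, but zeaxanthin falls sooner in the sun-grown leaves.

Yes, provided the difference holds up against the variation between plants.

The time to worry is when pigments come from leaves that received streptomycin. The drug can slow zeaxanthin epoxidation, apparently indirectly, even though the epoxidase is nuclear-encoded and Fv/Fm may look just like the control. All your HPLC samples came from water-infiltrated leaves in their own dishes. The drug cannot have shaped those curves, so the ordinary analysis applies.

1. Convert the peak areas for violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) into molar amounts, using the calibration for each pigment.
2. For every sample, work out the de-epoxidation state as 100 × (Z + 0.5A)/(V + A + Z). Sun-grown leaves often have a larger pool of these pigments, so this ratio is easier to compare than zeaxanthin alone. Report the pool size per chlorophyll too.
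3. Plot the ratio against time, showing the individual plants. Check that the peaks are still similar on this scale, and note each group's value before exposure.
4. Estimate the decline for each plant. Fit an exponential if it describes the points well, or use the drop over a fixed early interval. Your recovery light is suitable, since the epoxidase needs some light to work fully.
5. Compare the six estimates from each group, for example with Welch's t-test, and give the difference with its confidence interval. Count plants as the replicates, however many samples each supplied.

If the sun-grown leaves fall faster from a similar peak, report faster net epoxidation under your recovery conditions.

Analyse the streptomycin set as you intended, comparing its Fv/Fm with the water set to assess damage and the contribution of repair. State in your methods which leaves supplied which measurement. You need no further inhibitor controls to support the pigment result.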